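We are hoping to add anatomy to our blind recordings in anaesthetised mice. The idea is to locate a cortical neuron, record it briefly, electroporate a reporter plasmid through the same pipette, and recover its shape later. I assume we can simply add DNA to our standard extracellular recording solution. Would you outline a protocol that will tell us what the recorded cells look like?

Your recording solution is the thing to change. Saline and ACSF let a blind pipette detect mouse cortical neurons, but they fail to label them. Potassium gluconate internal solution supports both steps.

Combine 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Supplement it with 0.1–0.2 µg/µl plasmid and 250 µg/ml Alexa-594, and filter at 0.2 µm.

As starting settings, take a 3–6 MΩ pipette in at about 150 mbar, then hunt at about 15 mbar and 2 µm/s. Halt at an 8–10% resistance increase, release pressure without suction, and record for 1–2 minutes. Test silent contacts with 2 or 5 ms pulses, rising from 10 to 200 nA until they spike. Electroporate with negative 0.5–2 ms pulses at 50 Hz for 0.3–2 s, at about 1–1.5 µA. Limited experience suggests this labels about half of confirmed neurons.

Run your first mouse with the complete internal solution, leave about 200 µm between sites, and perfuse 4–7 days later.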